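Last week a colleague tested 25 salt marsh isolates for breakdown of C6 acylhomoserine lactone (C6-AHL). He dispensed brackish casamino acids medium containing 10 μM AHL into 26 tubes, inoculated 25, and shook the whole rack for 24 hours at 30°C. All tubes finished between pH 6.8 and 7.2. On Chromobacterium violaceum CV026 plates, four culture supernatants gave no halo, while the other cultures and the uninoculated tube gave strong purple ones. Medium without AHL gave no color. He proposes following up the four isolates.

His reading is sound, and the four isolates should go forward. The concern with screens of this type is that casamino acids or R2A medium prepared with seawater can suppress the halo without any bacteria. Every isolate then appears active, and the remedy is to incubate pelleted cells with AHL in phosphate-buffered saline.

Here, however, the twenty-sixth tube held the same medium and AHL, spent the same day on the shaker, and still gave strong color. The medium therefore does not account for the four blank wells, and repeating the screen in buffer is unnecessary. The final pH values were also below the 7.5 limit used to guard against alkaline inactivation.

He should record the four as candidate degraders and continue with ordinary confirmation in the same medium. That means comparing live cells with cells heated at 100°C for 15 minutes. If heated cells also remove the halo, adsorption or heat-stable activity may be responsible. Ethyl acetate extraction followed by liquid chromatography with mass spectrometry will then show how much AHL has gone relative to an incubated, uninoculated tube.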